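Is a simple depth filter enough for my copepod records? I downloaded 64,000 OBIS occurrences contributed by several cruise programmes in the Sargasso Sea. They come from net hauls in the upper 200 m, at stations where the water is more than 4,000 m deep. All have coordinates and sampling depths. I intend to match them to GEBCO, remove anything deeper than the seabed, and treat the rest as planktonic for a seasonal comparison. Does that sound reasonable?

Your deepest haul ends at least 3,800 m above the bottom, so yes, your filter is fine.

That filter causes trouble in mixed compilations dominated by shelf surveys, where it can discard about half of the records that have a depth. The likely reason is that bottom samples sit at the cutoff, and modest errors in position, depth or bathymetry tip them over it. Errors of that size cannot close a gap of several kilometres.

You can go ahead as follows.

1. Put sampling and seabed depths in metres, positive downward. GEBCO stores elevation, so reverse its sign. For hauls with a depth range, use the deeper end.

2. Extract the seabed depth at each position. Count any failed matches or land values separately, since this far offshore they point to a coordinate or extraction mistake.

3. Subtract seabed depth from sampling depth. From your description, every result should be around −3,800 m or more negative. No reasonable allowance for depth accuracy would change the classification.

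4. Remove any record with a positive result, keeping your original download. Expect none or almost none. If one appears, look for swapped coordinates, a lost minus sign or a mistyped depth. Inspect any result near zero for the same faults.

5. Label the remaining records planktonic, report how many you removed, and start the seasonal comparison. An empty benthic group is the correct outcome for these hauls.

Reported losses from this filter vary among datasets, so confirm yours by plotting the stations and a histogram of the differences. If the points follow the cruise tracks and the differences are all thousands of metres below zero, the depth check is finished. You have no reason to budget for a large loss.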